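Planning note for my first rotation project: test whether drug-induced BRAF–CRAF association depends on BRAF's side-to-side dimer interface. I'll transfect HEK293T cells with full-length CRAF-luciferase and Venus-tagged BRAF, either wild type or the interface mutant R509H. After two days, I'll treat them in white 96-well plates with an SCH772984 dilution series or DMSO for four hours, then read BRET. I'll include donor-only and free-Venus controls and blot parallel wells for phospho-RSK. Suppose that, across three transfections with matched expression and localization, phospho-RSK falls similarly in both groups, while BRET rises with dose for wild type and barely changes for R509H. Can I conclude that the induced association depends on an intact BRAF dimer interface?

Your conclusion requires that both groups receive the same stimulus, that the BRET increase reflects association, and that R509H removes it by disrupting the interface.

The strongest alternative is that the mutant never experiences the stimulus. With a RAF inhibitor, a BRAF mutation might alter drug binding and flatten the curve for that reason alone. SCH772984, however, acts on ERK, and promotes RAF association by relieving ERK's negative feedback on RAF and upstream RAS activation. Its target is identical in both groups. Mutant-expressing cells could conceivably have less ERK activity, and so less feedback to relieve, but they retain endogenous RAF, and the similar fall in phospho-RSK argues that a comparable ERK signal was present and inhibited.

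BRET might also rise simply because active RAS crowds both tagged proteins at the membrane, which free Venus would not fully mimic. But R509H retains its RAS-binding domain, and you have matched expression and localization, so crowding should raise its signal too. Its nearly flat response argues against that explanation. Donor-only and free-Venus wells cover drug effects on the luciferase signal and nonspecific transfer.

Finally, the mutant could associate normally but hold its tags in an unfavorable orientation, or be generally misfolded. Both are strained explanations for a well-established interface substitution that weakens dimerization while leaving the kinase fold largely intact, particularly with identical tags and matched protein levels. Reduced mutant kinase activity is itself an expected consequence of impaired dimerization, and BRET does not require that activity.

With the results you describe across three transfections, there is little risk that an artifact explains the difference. Go ahead as planned, and conclude that the BRAF–CRAF association induced by ERK inhibition in these cells depends on an intact BRAF dimer interface.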